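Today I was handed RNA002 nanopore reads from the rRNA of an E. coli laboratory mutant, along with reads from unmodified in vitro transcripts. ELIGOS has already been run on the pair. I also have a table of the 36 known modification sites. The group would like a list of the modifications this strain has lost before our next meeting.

I could subtract the calls from the table, but that would give even wild type about five losses. What I need first is the parent, processed identically, to show me which individual sites are visible.

Until I have it, I'll assume the usual blind spots: the three m5C sites, m4Cm1402 and m6A1618. Could I just ignore m6A? No, because m6A2030 normally shows up, and I would be throwing away evidence of reduced RlmJ methylation. Experience differs between labs, so that pattern stays provisional until I check our parent.

I'll begin at an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune on wild-type sites, and search five nucleotides each way. Uncalled sites that are poorly covered or also missed in wild type go down as undetermined. The remaining uncalled sites are candidates.

For each candidate, I'll see whether the error rate resembles the transcript (loss), resembles the parent (threshold artefact) or falls between them (partial modification). Those that hold up need their gene and promoter examined, followed by a site-specific assay such as SELECT.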